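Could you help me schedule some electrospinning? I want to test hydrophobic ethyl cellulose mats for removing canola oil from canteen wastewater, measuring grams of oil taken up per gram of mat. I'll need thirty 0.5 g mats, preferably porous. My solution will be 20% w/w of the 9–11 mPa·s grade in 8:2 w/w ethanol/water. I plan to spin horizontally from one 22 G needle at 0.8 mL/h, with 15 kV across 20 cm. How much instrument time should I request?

Your settings would take upward of a hundred hours and give solid fibers. At 150 mL/h, spun downward, the same solution gives about 4 g of porous fiber in ten minutes, so four or five short runs could cover you.

Keep the needle, gap and voltage, but place the collector underneath, as horizontal spinning develops pores poorly. Work in a fume hood near 25 °C and 40% humidity.

Spin for ten minutes at 1 mL/h, then at 30, then at 150. The jet may break up at 30, and about half the polymer will be lost. Press on, because it becomes continuous at 150. Watch for a stalled pump there, then dry, weigh and examine the mats by microscope.

Expect nearly threefold surface area, with thicker, somewhat weaker fibers. Your assay will have to show what that means for oil uptake.

Request one day. If the fast jet is steady and gives separate, unbeaded fibers at roughly 80% yield, try lengthening the run, though spinning for hours remains an open question. If the mat is wet or fused, recheck the formulation and try 100 mL/h, keeping slow feeding as your last resort.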